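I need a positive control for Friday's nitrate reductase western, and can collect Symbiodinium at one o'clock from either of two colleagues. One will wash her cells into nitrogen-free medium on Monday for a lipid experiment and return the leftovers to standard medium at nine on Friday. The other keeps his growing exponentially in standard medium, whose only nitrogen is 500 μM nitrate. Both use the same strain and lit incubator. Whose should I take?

The flasks will hold the same medium when you arrive, but they will have different pasts. Protein abundance can reflect a recent change more than present need. Cells adjusting to a returning nutrient may make a great deal of an enzyme, while those accustomed to it probably get by on a trace. His culture is the accustomed one. It may look healthier, but its band will be faint or unreliable, and you could spend a week repairing a blot that works.

Take hers. Symbiodinium growing steadily on nitrate can give a blank lane despite assimilating it, whereas nitrate reductase accumulates strongly within hours of resupply to starved cells. Her schedule provides four days of depletion and puts your collection within the useful window of three to six hours. Check that the flask gets about 150 μmol photons per square metre per second that morning, and ask for a sample from just before refeeding as a baseline. Leave the cells in their nitrate medium until you are ready, then pellet and extract straight away.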